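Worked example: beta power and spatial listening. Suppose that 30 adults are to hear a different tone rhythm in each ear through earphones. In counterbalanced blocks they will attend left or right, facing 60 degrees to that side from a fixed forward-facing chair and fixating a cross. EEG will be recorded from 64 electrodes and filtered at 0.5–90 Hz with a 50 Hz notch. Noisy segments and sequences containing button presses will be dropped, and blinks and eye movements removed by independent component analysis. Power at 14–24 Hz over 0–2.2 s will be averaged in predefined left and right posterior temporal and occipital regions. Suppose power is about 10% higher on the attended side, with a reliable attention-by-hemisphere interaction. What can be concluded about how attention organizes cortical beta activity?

Lateralized EEG power analysis was developed largely on seated participants facing straight ahead while shifting attention covertly. It silently relies on muscle activity being small and similar across attention conditions, so that it cancels in the left–right contrast. These participants lack that property. Holding the head 60 degrees round from a fixed chair requires sustained, asymmetric neck contraction, and its direction always matches the attended side.

Turning left engages the left splenius capitis and suboccipital muscles, together with the right sternocleidomastoid, and turning right reverses the pattern. These muscles attach around the occiput and mastoids, close to the chosen electrodes. Their activity is strongest at higher frequencies but extends well into 14–24 Hz. Only a tenth of the existing band power is needed to explain the result, equivalent to about 5% in amplitude, and contracting neck muscles can readily supply that. The posterior muscles would also raise power on the attended side, as observed.

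The cleaning does not resolve this. Steady contraction need not look like a noisy segment, removing ocular components leaves muscle components in place, and the filters pass the whole beta band. Counterbalancing controls order but leaves posture tied to attention. A prestimulus baseline would help only partly, since it would also remove sustained attention effects and muscle tone can change during listening.

The interaction therefore shows that scalp beta power depends on the combined direction of head turn and attention. It supports no conclusion about cortical organization, and neck muscle activity is the likeliest explanation. An asymmetry that persists at 60–90 Hz and peaks at the lowest electrodes would support that reading. Because the sounds arrive through earphones, the simple remedy is to keep the head facing forward, or to cross head direction with attended ear, while recording neck EMG. Only an effect that follows the attended ear at fixed posture could be assigned to attention.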